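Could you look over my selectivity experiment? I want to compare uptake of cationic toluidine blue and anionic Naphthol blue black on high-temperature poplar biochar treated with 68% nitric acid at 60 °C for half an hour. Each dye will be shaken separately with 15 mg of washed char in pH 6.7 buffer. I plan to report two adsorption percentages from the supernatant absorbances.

Your calibration curves apply only if each dye has the same spectrum in the supernatant as in the standards. This char can move both dyes' bands roughly 35 nm to the red, making dissolved dye look adsorbed. It can also brown the liquid despite washing, which biases the result the opposite way. A char-only blank removes that background but leaves the shift.

Carry extra tubes of char and buffer through the assay without dye. Centrifuge, make sure the pH is still 6.7, and divide the liquid into a blank and two portions, each receiving a known amount of one dye. Scan these and the test supernatants, subtract the blank, and compare with the buffered standards. For each dye, require matching positions and shapes for all measurable bands and a correct reading of the addition. Only then use 100 × (starting − corrected final concentration)/starting concentration.

Should both effects appear, you could write, "The color most likely reflects surface degradation, while the shift might involve released material, ions or pH." Writing "dye complexes caused the shift" would overreach, as would claiming a preference for cations. If either dye fails, leave selectivity unreported and try chromatography validated by spike recovery.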